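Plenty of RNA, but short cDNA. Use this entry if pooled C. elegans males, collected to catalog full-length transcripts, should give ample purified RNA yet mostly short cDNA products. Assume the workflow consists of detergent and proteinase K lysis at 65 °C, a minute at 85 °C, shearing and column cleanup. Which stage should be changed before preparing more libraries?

Change the lysis. Heating worms in that buffer before shearing produces degraded RNA without much change in yield, so an ample concentration says nothing about transcript length. Swapping the shearing device will not cure it. Collect fresh males in RNAlater and omit the digestion entirely. Chill them on dry ice for 15 minutes, give them 2 minutes at room temperature, and bead-mill in RLT buffer before column purification. Expect about the same amount of RNA, essentially intact. Set the old eluates aside and make the libraries from the new extractions.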